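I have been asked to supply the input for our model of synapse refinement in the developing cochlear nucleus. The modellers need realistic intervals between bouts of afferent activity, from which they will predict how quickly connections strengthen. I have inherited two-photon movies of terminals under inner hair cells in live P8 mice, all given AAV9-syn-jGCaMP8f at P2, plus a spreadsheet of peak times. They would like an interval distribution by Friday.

Every missed transient joins two intervals into one, so these movies could starve the model of input. This viral labelling may reveal only around a tenth of the events seen with transgenic GCaMP6, apparently because weakly expressing terminals are too dim. That explanation is unproven, and multiplying by ten would not restore the timings. I will request Snap25-GCaMP6s recordings and build the distribution from those, noting that they too may miss events. Meanwhile, I will check whether dimmer terminals look quieter and mark the existing rates as lower bounds.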